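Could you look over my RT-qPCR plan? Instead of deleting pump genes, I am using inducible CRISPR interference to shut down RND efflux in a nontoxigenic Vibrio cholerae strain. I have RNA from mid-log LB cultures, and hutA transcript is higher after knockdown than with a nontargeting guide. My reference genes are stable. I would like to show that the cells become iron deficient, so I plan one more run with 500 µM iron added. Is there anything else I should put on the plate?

Add irgA, tonB1, vibF and cpxP, using the RNA you already have. Efflux loss in LB activates the Cpx envelope response, which raises hutA while other Fur targets stay level. Measuring the transcript directly does not reveal which regulator raised it. Nor will your iron run, because iron turns Cpx off too, as does eliminating siderophore synthesis.

Normalize each gene to your references and calculate its knockdown-to-control ratio. Then repeat with both guides in a cpxR deletion. If hutA is the only elevated Fur target and its increase disappears, attribute it to Cpx and report no evidence of iron limitation in LB. If several targets remain elevated, Fur derepression is supported.

Validate the panel in both backgrounds with an hour of roughly 130 µM dipyridyl, with and without equimolar iron. Also compare growth in low and supplemented iron, with and without vibF. Rescue by that deletion would suggest toxicity from retained siderophore.

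I expect Cpx to be responsible, but the evidence comes from one background, so let your own cpxR comparison decide.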